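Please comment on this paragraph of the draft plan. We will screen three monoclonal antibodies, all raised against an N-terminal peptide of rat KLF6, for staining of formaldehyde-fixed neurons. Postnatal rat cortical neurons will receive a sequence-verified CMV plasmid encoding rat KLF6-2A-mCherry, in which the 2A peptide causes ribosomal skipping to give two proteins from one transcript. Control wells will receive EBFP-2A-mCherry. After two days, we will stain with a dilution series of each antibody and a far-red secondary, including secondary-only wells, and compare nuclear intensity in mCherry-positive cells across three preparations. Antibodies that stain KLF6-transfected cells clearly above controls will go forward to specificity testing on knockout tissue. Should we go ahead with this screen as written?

My first question is whether a good antibody could fail this screen. The 2A peptide leaves about twenty residues on the upstream protein, but they sit at the C terminus of KLF6. The N-terminal epitope stays native and matches the species of the immunogen. Even if a tenth or more of the product failed to separate, that fusion would still carry the epitope and probably enter the nucleus.

Could the cells be red but empty of KLF6? From general knowledge, KLF6 turns over quickly, whereas mCherry lasts for days. If its half-life were an hour, steady synthesis for 48 hours would leave roughly twenty to thirty times less KLF6 than mCherry. Yet a clearly red neuron plausibly holds a million mCherry molecules, which leaves tens of thousands of KLF6 molecules concentrated in its nucleus. A useful antibody should see that. CMV expression can fade in neurons, but it is usually adequate at two days, so I drop this worry.

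Endogenous KLF6 could narrow the contrast, although a strong promoter on multiple plasmid copies should comfortably outproduce two native alleles. Too much antibody could bury the difference in background, and the dilution series already addresses that. Poor transfection is also tolerable, since one percent of 50,000 neurons gives 500 cells per well, enough to absorb considerable losses from toxicity.

Could a bad antibody pass instead? Bleed-through from mCherry into far red should be small and would appear in the secondary-only wells. Binding to mCherry or 2A, or staining caused by transfection stress, would also appear in the EBFP controls. An antibody might recognise KLF6 along with something else, or detect it only when overexpressed, but the plan claims neither specificity nor endogenous sensitivity at this stage. Those questions belong to the knockout comparison. Formaldehyde might mask the epitope, but that would be a fair reason to reject an antibody intended for fixed neurons.

I am fairly confident that this screen will answer the question it asks. We should go ahead as written.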